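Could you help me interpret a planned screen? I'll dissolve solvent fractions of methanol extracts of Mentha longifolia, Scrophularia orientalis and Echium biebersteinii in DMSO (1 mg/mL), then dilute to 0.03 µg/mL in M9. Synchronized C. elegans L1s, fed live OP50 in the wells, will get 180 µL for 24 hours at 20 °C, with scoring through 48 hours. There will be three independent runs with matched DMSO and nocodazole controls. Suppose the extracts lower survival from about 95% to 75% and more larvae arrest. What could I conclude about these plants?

Let's start with what this assay assumes. It works best with pure, soluble compounds that act on the worm and leave its food alone. We have plant mixtures, and mint in particular contains antibacterials, so could we be starving the larvae by suppressing OP50? Hungry L1s do arrest.

Our dose makes that unlikely. At 0.03 µg/mL, each well holds about 5 ng of extract. Plant fractions typically inhibit E. coli at roughly tens to thousands of µg/mL, about a thousand times our concentration or more. Also, ordinary M9 buffer has no carbon source, so the worms mainly eat the bacteria we supply, with little need for further growth. And L1s survive for days without food, so hunger would poorly explain extra deaths within 48 hours.

Next we can ask whether mixtures dissolve as reliably as pure compounds. Greasy fractions can precipitate or stick to plastic, but precipitation is unlikely at this dilution, and adsorption would make us underestimate potency. The accompanying DMSO is only 0.003% and is matched in the controls.

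So, with the controls behaving, we could conclude that the active fractions of these plants contain material that is toxic to C. elegans larvae, lowering survival by about 20 percentage points and impairing development at a very low nominal dose. We would not yet know the compounds responsible, whether they act like nocodazole, or whether they affect mammals. A dose series and further fractionation are the natural next steps.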